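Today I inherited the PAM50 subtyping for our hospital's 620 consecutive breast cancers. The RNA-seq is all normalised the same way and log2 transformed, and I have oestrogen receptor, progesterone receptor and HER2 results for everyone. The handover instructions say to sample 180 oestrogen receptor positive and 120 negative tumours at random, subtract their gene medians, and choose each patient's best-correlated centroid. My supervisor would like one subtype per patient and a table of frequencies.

The words "at random" catch my eye, because they make each patient's subtype depend on who else gets picked. Three hundred sounds ample, but plenty of tumours sit almost level between two centroids. I should expect something like thirty patients to change label on a second draw.

So I will use the handover recipe only to get provisional groups. Across all 620 patients, I will work out each gene's mean log2 value in each group, then take the simple average of those means. Luminal A gets the same weight as HER2-enriched, whatever their sizes, and Normal-like stays out if there are only a handful. I will subtract that average from the untouched log2 matrix and choose the highest Spearman correlation again.

To see whether it worked, I will go from start to finish with ten seeds and compare every pair of results, hoping for only about 1% disagreement. Persistent switchers and near ties get an asterisk. I must also tell my supervisor that this checks repeatability within our cohort and leaves biological accuracy untested.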